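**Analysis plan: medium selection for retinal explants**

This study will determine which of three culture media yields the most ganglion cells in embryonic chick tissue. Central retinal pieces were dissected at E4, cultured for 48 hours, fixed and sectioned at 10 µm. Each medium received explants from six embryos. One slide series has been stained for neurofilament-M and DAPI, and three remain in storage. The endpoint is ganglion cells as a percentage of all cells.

Precursors of all neuronal classes in early chick retina pass through a phase of expressing neurofilament-M and RA4 antigen. Ranking media by either could reward neurogenesis of any kind. Shape and location will not serve as filters, since amacrine and horizontal precursors move vitreally too.

**Primary outcome.** Stored slides, matched for donor stage and retinal origin, will be labeled for Islet1, Prox1 and choline acetyltransferase (ChAT), with DAPI. From thin confocal planes spanning the tissue, we will calculate:

Ganglion cell percentage = 100 × (Islet1-positive cells lacking both Prox1 and ChAT) / all nuclei.

Prox1 eliminates horizontal cells. ChAT eliminates cholinergic amacrine cells, which may be present because the cultures reach roughly E6.

**Secondary outcome.** Neurofilament-M counts will be reported as mixed precursors and young neurons.

**Validation.** Support for these markers is largely qualitative, and culture may shift their timing. For each medium, we will check that Islet1 cells lack the amacrine marker AP2α. If explants have advanced to an E7-like state, we will validate and use Brn3a, accepting that it may miss some ganglion cells.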